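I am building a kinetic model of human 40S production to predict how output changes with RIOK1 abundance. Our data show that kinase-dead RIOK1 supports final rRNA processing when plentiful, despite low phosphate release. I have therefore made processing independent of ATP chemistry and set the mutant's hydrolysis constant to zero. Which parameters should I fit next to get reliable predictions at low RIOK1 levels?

Remove that zero and give ATP binding, ATP cleavage and product release separate steps before fitting anything. Low phosphate output can reflect slow release even when cleavage occurs. The usual mutant, D324A, appears to retain ADP and a phospho-aspartate on mature subunits, so your rescue does not establish that processing is independent of chemistry. That evidence is structural and supplies no rate.

The distinction matters most at low abundance. Plentiful enzyme can serve one particle per molecule, whereas scarce enzyme must recycle, and your prediction depends on where it waits.

Estimate cleavage from a single-turnover time course on particles with alpha-labelled ATP, denaturing each sample to include bound ADP. More free-phosphate measurements cannot isolate this constant. Estimate departure by following particle-bound RIOK1 relative to a core protein.

Then test the order of events on uncleaved particles, comparing the mature fraction after an hour in buffer, 1 mM ATP or 1 mM AMP-PNP. Analogue stimulation supports placing processing directly after binding, the currently favoured order. If yours is inconclusive, simulate both orders and report both predictions.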